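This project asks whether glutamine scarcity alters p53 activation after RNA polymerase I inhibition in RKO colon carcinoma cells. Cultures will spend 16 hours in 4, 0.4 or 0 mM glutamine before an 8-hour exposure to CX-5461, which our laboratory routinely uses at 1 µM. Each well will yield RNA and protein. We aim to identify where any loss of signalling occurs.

We will determine an effective dose separately in each medium before attributing any result to signalling. When glutamine is scarce, 1 µM may leave pre-rRNA undepleted and p53 flat despite ongoing uL5/uL18 production, so our routine dose could mimic a pathway defect.

Each medium will receive vehicle, 1, 2.5, 5 and 10 µM, with no refeeding. The top dose may recover both responses, although evidence for that is limited. We will express p53 and pre-rRNA, measured by 5′ external transcribed spacer RT-qPCR, as ratios to the matching vehicle.

Three rules will govern interpretation:

- The smallest dose that lowers pre-rRNA and raises p53 will be carried forward.
- A dose that alters neither will be classed as probably ineffective.
- Only pre-rRNA loss without p53 induction will prompt downstream work.

An MDM2 inhibitor will serve as the positive control, and nascent RNA labelling will verify transcriptional inhibition. Because CX-5461 also targets topoisomerase II, claims of nucleolar stress will await γH2AX measurement, uL5/uL18 knockdown and an independent BMH-21 titration.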